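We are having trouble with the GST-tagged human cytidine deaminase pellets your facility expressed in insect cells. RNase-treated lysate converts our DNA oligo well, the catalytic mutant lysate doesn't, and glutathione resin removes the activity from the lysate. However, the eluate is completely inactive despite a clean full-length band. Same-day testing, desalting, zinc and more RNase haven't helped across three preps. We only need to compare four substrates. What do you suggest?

I'd skip elution and assay the enzyme on freshly washed beads. The resin captures your activity, and my best bet is that the active enzyme is damaged as it comes off, or else stays there. GST-tagged APOBEC3H haplotype I from insect cells can be active on resin yet inactive once eluted. The cause is unclear, and your deaminase may differ, but a clean eluted band could consist entirely of inactive protein.

Bind RNase-treated wild-type and mutant lysates for one to two hours at 4°C, wash three times in lysis buffer, and rinse in assay buffer. Assay straight away, since bound enzyme can lose activity even at 4°C. Use 10 to 20 µL of beads per reaction, keeping them suspended. Assay equivalent amounts of input, washes, eluate, and beads before and after elution to separate these causes:

1. If the beads are active only before elution, release is damaging the enzyme. The beads will still serve, but check the pH after adding glutathione, which can acidify the buffer and do damage that desalting won't reverse. For soluble enzyme, try 10 mM glutathione in 100 mM Tris, 150 mM NaCl, 10% glycerol and 1 mM DTT, adjusted to pH 8. That may not rescue it, in which case try a Strep-tagged version from human cells, eluted with desthiobiotin.

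2. If they remain active after elution, the active enzyme never came off, perhaps because oligomers bind through several GST tags. Use the beads directly.

3. If the freshly washed beads are already inactive, you may have removed a partner or stabiliser, or immobilisation may block activity. Add flow-through or uninfected cell lysate to both beads and eluate, with BSA as a control for simple stabilisation.

If the beads don't work, compare your substrates in RNase-treated lysate, since the mutant already shows that the activity is your enzyme's. Check that all four oligos survive in mutant lysate, and report the results as relative activities in extract, because host DNA-binding proteins can influence preferences.

Either way, run all four substrates side by side at the same concentration from one pooled batch, sampling at about 5, 15, 30 and 60 minutes, or up to two hours if conversion is weak. Compare rates below roughly 20% conversion, normalise to your current oligo, and repeat with independent preps. Dispense beads with a cut tip, remixing each time, so uneven loading doesn't masquerade as specificity. Beads will give you approximate preferences, but are poorly suited to measuring kinetic constants.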